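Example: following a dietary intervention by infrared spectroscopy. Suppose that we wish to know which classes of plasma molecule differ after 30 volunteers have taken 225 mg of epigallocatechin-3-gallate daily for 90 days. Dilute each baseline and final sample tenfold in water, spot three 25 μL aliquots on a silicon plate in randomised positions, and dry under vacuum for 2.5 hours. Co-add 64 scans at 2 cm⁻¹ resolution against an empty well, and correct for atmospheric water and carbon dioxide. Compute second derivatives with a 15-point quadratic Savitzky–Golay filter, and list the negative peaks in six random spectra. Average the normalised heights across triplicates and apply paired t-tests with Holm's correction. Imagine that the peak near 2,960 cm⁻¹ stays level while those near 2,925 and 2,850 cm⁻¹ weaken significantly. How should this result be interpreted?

I start with the assignments. The band near 2,960 cm⁻¹ is the asymmetric methyl stretch, to which plasma proteins contribute heavily. Those near 2,925 and 2,850 cm⁻¹ are the asymmetric and symmetric methylene stretches, dominated by lipid acyl chains, especially at 2,850.

Could differentiation have manufactured these peaks? It amplifies noise, but these are strong, well-known bands, and co-adding 64 scans and smoothing should leave noise far below their heights. Random noise would also hardly weaken both methylene bands consistently across 30 paired samples, so I dismiss that.

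I also wonder about film thickness, and about band broadening, which lowers second-derivative heights. Normalisation, triplicates and the steady methyl band argue against a deposition effect. Broadening would require a systematic change in lipid packing between identically dried films, which seems less likely than a change in amount and is easily checked in the original spectra.

Attribution is the more substantial limit. Without a placebo group, 90 days of changing diet or season, or longer storage of the baseline samples, could contribute a modest shift.

I would interpret the result as a lower methylene-to-methyl ratio, most likely reflecting less lipoprotein lipid relative to protein after the intervention. The methyl band can stay level because protein supplies much of it. Shorter or more unsaturated chains could contribute, but these bands alone cannot establish that. I would look for a matching fall in the ester carbonyl near 1,740 cm⁻¹ and measure triglycerides and cholesterol, while reserving any causal claim about the supplement for a controlled trial.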